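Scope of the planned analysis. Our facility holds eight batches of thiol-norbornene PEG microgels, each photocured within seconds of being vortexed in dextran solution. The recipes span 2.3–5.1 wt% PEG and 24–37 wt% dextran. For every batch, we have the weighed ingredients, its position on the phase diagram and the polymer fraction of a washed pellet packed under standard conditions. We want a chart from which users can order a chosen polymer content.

The chart will plot pellet polymer fraction against total PEG in the recipe. We will fit a line with a free intercept and fill orders by interpolation, specifying immediate curing because lengthy waits increase polymer content. PEG-rich tie-line endpoints would make a misleading axis, since they describe settled phases and these batches probably gelled while still partly blended. As that explanation is unconfirmed, we will make two further batches with identical total PEG but different endpoints, and release the chart only if their pellets are similar.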